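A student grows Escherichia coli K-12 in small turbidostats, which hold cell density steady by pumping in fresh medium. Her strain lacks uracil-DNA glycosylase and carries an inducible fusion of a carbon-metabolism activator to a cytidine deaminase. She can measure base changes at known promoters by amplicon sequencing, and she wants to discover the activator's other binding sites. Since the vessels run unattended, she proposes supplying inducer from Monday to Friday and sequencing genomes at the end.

**1. How should she find the best harvest time, the choice that matters most here?**

She should measure a time course before committing to genomes. She can freeze cells at 0, 6, 12, 24, 36 and 48 hours, then daily, and sequence amplicons from several strong and weak targets. Following the most edited position in each promoter reveals the maximum, and those pellets go forward. Without such data, 24 hours is a better guess than Friday. That guess is thinly supported, however, and rapid continuous growth could shift the optimum.

**2. Why might Friday's sample contain less editing, when inducer never runs out?**

A mutation persists within a lineage, but that lineage can lose its share of the vessel. Edited cells probably grow more slowly, and even harmless edits dwindle when their carriers have costly ones elsewhere. Ignoring new editing, a growth deficit s multiplies the odds of being edited by 2^(−sg) over g generations. A hypothetical 10% deficit thus halves the odds every ten generations. Every target can decline while the construct still works.

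**3. What else does a trustworthy map require?**

She should check that a highly active deaminase is attached through a short linker at the end opposite the DNA-binding domain. Growth should suffice to fix edits while allowing little competition. If turnover is too fast, she can switch to induction at an OD600 near 1.0 with fivefold dilution into fresh inducer every 12 hours.

She then sequences three independent peak cultures at about 100-fold coverage and keeps their shared C-to-T and G-to-A changes. She removes variants seen in parent, empty-vector or deaminase-only controls, and doubts any that also appear with unrelated regulators. Finally, she searches 100 bases on either side of promoter edits for a motif and tests binding directly. Edit frequency does not rank affinity, and unedited promoters may still be bound.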